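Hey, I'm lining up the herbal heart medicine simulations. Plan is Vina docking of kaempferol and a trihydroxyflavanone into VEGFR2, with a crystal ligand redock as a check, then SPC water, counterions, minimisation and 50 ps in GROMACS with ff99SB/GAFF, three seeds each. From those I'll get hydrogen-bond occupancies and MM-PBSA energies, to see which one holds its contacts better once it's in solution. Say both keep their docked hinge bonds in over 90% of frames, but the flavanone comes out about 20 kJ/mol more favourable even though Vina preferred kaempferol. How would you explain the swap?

Reading the swap as better binding in water assumes that both complexes have relaxed and that their errors cancel. In 50 ps, little happens beyond local settling. Side-chain rearrangement, pocket hydration and pose changes often need nanoseconds or longer, so even a poor pose can retain 90% hinge occupancy. Three seeds share the same starting bias, and the redock checks only pose recovery.

The shared receptor does not guarantee cancellation either. Kaempferol has an extra hydroxyl and a conjugated, flatter core, whereas the flavanone is puckered and chiral. Their charges, polar desolvation penalties and initial clashes therefore differ. Vina treats these crudely, while MM-PBSA subtracts large, sensitive terms and, in its usual single-trajectory form, omits ligand strain and often entropy. Together, these differences can readily reach 20 kJ/mol, a gap that would literally imply roughly 3,000-fold tighter binding.

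The likeliest explanation is therefore disagreement between two scoring methods applied to nearly unchanged docked poses, plausibly through a larger desolvation penalty for kaempferol. It does not show that the flavanone holds its contacts better. Testing that requires proper equilibration and roughly 50 to 100 ns per replicate from several poses, with protonation and stereochemistry checked. An affinity ranking would need converged free-energy calculations or a binding assay.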